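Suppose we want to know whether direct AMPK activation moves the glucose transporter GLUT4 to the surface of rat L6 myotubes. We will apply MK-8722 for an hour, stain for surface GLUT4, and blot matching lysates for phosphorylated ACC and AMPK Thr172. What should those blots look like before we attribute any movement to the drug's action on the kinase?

A phospho-ACC band records AMPK activity regardless of what switched the kinase on. Drug binding strengthens it, and so does the AMP that accumulates when mitochondria falter. The darkest band therefore need not represent the most direct activation.

MK-8722 can make mitochondria falter: in mouse C2C12 cells, a serum-free hour reduces respiration at 10 µM, though not at 1 µM. The boundary in L6 is unknown, so we begin near 1 µM.

Once ACC phosphorylation saturates, extra drug adds risk without adding signal. To locate that point, we compare vehicle with 0.1, 0.3, 1, 2.5 and 10 µM at fixed DMSO. Energy stress raises phospho-Thr172, as a phenformin lane will illustrate, so we want saturation to come before that rise. When it does, we stain GLUT4 at the first saturating dose.

Such drugs can also shield Thr172 from phosphatases, so two bands rising together are ambiguous and call for measuring oxygen consumption or AMP/ATP at the required dose. With stress, we use less drug or another activator. Without it, we adopt the dose provisionally and stain.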